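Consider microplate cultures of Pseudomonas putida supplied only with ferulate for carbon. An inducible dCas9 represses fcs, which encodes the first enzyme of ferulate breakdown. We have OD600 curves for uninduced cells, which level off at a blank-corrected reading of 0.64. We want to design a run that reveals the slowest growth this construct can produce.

Each reading sums lineages with differing repression: X(t) = Σ Xᵢ exp(μᵢt). The observed rate is therefore a biomass-weighted average, increasingly dominated by faster lineages.

Inducing at inoculation could let weakly repressed cells leave lag first and dominate that average. This explanation remains a hypothesis, but it suggests establishing growth before inducing, which can lower the minimum rate by a factor approaching two.

Enzyme carryover limits the wait. If synthesis stops and the protein is stable, the fraction remaining after n doublings is 2⁻ⁿ. Three doublings leave one eighth, although some targets need over six. We therefore require:

n = log2(plateau OD / induction OD) > 3.

Here, add inducer once ln(OD) rises linearly, but before corrected OD reaches 0.64/8 = 0.08.

Because depletion is gradual, record for at least 24 hours and estimate μ = Δln(corrected OD)/Δt in short sliding windows. Compare its post-induction minimum with the earlier rate and an induced non-targeting culture at equal density.

The advantage has little testing across genes, so verify it against wells induced at inoculation.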